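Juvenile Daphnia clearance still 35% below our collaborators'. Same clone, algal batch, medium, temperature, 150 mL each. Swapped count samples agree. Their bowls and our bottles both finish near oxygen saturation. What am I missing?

The vessel is the likeliest difference. At equal volume, a bottle usually holds a deeper, narrower column than a bowl. That lowers clearance even with ample oxygen, probably because Daphnia spend longer swimming up against gravity, rest more and meet less food. Compare water depth divided by diameter in both labs. Daphnia gathering toward or away from light also end up more crowded and refilter depleted water, while algae can settle away from them. Watch where yours sit. If they cluster, use darkness and mix gently every half hour, though the shape effect may remain.

Test it by splitting one cohort between your bottles and their type of bowl, about five of each, with animal-free controls for both and their lighting and mixing routine. If bowls close the gap, adopt them. If you need bottles, try squat ones matching their depth and diameter, or have both labs use identical ones that hold 150 mL brim full, on a plankton wheel at about 1 rpm.

If both stay low, compare body lengths next. Clearance scales roughly with length squared, so juveniles just 20% shorter would explain the whole difference, and the same clone can vary with age and maternal feeding. Then compare animals per vessel, starting food concentration, duration, prior starvation and recovery time after transfer, and match any that differ. Food matters especially, since clearance falls once feeding saturates.

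Swapped samples only validate the counting, so also put one raw dataset through both spreadsheets, which takes minutes and exposes differences in the formula or control correction. If the gap survives all that, exchange live animals to separate rearing from technique.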